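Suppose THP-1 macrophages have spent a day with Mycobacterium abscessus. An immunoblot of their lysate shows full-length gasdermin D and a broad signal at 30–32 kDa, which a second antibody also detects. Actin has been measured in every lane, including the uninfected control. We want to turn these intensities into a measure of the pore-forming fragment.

Most people would integrate the whole signal. However, such cells can produce an upper fragment, U, matching the pore-forming species, and an unassigned lower fragment, L. Both antibodies can bind both, so each reports U + L. Relative to U, that is too large by (U + L)/U = 1 + L/U, or twofold for equal bands.

Recovering U therefore requires separation and a position marker. Run a long 12% gel that includes lysate from THP-1 cells treated with LPS and then nigericin. Measure only the band co-migrating with that lysate's fragment, and divide by actin.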